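When does "nothing happened" mean "nothing yet"?

Some purified proteins gather into droplets once a solubility tag is cut off. Weakly interacting variants can stay clear for many hours, probably because their droplets are slow to start, so early photographs suggest that they cannot condense.

In thick, cool spinal cord slices, the channel blocker ZD7288 can need over an hour, probably partly because it soaks in slowly. Exposures copied from thin, warm slices make susceptible neurons appear resistant. Both tests confuse lateness with inability.

**Exercise**

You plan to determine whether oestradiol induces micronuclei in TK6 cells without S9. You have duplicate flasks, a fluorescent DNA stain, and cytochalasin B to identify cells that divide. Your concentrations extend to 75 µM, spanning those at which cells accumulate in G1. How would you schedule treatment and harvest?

**Solution**

These cells are held back, and a timetable built for fast responders makes slow ones look unresponsive. They correspond to the weak variants, and the customary 24-hour treatment to the borrowed slice exposure. Expect that treatment to risk a false negative, probably because too few cells divide while oestradiol is present.

The proteins just need waiting, but here extra time after washout is no substitute for contact, even at cytotoxic doses. Alongside 4- and 23-hour arms, expose cells for 48 hours, wash, and give 23 hours in 4.5 µg/mL cytochalasin B. Use time-matched controls, and accept a negative only when all three arms are valid and negative.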